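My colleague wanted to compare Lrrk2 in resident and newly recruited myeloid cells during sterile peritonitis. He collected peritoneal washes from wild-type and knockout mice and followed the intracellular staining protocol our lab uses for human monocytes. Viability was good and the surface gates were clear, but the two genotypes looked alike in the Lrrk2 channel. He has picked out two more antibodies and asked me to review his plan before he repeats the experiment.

Order Lrrk2 BAC transgenic mice before spending anything on antibodies. The appropriate line is JAX 012466, which overproduces the unmutated mouse protein from its own promoter. Run it beside knockouts every time, with a few nontransgenic littermates.

The proposed repeat assumes that the reagent failed, whereas scarce antigen is more likely. Cultured mouse macrophages carry roughly 20 percent of the human amount, which can leave a good stain buried in background. Transgenic macrophages make up approximately that shortfall.

Use splenocytes to find the c41-2 concentration that best distinguishes transgenic from knockout cells in the live CD45-positive, CD11b-positive gate. A shift in transgenics alone means the stain works and endogenous protein is too low to resolve. No shift in either group means the staining needs attention. Then pilot the peritoneal washes, since the supporting evidence is slim and comes from other tissues. Subtract each population's knockout median from its transgenic median.

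His original overlap does not show that Lrrk2 is absent. The new values will describe overexpressing cells, whose behavior may differ, so claims about native abundance need immunoblots of sorted cells.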